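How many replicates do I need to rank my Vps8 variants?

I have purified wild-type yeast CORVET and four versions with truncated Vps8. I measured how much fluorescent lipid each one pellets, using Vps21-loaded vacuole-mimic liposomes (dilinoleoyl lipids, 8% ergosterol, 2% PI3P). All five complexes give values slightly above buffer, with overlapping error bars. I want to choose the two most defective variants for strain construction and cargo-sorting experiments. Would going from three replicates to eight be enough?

**Best answer**

A CORVET tethering signal depends on the membrane as well as the protein, and an efficient one takes about 10 mol% PI3P. At 2%, even wild type is probably near the floor, leaving no room to see a defect. More replicates will not restore that range, so postpone choosing strains.

Remake the liposomes with long-chain PI3P raised to 10 mol% and dilinoleoyl PC lowered to 37.6. The remainder should be dilinoleoyl PE (18), soy PI (18), ergosterol (8), dilinoleoyl PS (4.4), dilinoleoyl PA (2), diacylglycerol (1) and fluorescent PE (1). Resist economizing with a PC/PE base, which fails even when PI3P is plentiful.

Test wild type first, calculating the tethered fraction as 1 − (supernatant fluorescence after spinning / fluorescence before). Once it clearly exceeds both buffer-only and Rab-free samples, run all the variants on that batch and use the new scatter to plan replication.

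The PI3P requirement is only roughly mapped and may move with Rab density or protein concentration. Hold those constant, and check with a wild-type PI3P titration if you can.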